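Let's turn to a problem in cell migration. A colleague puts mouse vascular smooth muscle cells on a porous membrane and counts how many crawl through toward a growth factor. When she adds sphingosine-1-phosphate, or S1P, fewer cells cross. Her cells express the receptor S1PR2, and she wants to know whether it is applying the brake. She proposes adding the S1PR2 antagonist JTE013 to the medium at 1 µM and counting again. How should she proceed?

Ask where that drug's label came from, and whether she is working somewhere different. It came from mammalian receptors. If she were bathing zebrafish embryos, I would stop her, because there even 50 µM JTE013 fails to rescue S1pr2 overexpression. Its neighbors in the catalog shift too, with the S1PR3 drug TY52156 acting on S1pr1 at 100 µM and VPC23019 apparently blocking four subtypes at 50 µM. That evidence is thin, so a fish researcher should overexpress each receptor and see which defects each drug rescues.

But these are mouse cells in culture. The receptor is mammalian, and the drug reaches it straight from the medium. Her choice is reasonable, and so is her concentration. She can go ahead with the standard experiment.

First, she sets up four conditions, all with growth factor below the membrane. They are vehicle, S1P, JTE013, and S1P with JTE013. She keeps the solvent and the number of cells the same throughout.

Second, she gives the cells antagonist or vehicle about half an hour ahead and leaves it present during migration. She includes a couple of lower doses and avoids going much higher, since JTE013 loses selectivity at high concentrations even in mammalian cells.

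Third, she stops all the chambers at the same time and counts the cells that crossed without knowing which treatment she is looking at. She checks viability and repeats the experiment with independent cultures.

Fourth, she calculates two ratios. One is migration with S1P divided by migration with vehicle. The other is migration with both compounds divided by migration with JTE013 alone. If S1PR2 applies the brake, the first ratio will be below one and the second will move back toward one.

If she sees that, she can read it in the usual way, as evidence that S1PR2 restrains migration, and back it up with a knockdown as she would for any inhibitor.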